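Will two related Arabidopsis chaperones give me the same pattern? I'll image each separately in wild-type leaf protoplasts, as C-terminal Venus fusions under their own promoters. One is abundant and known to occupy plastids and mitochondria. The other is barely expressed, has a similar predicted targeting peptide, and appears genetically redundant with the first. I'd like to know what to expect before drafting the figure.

They may look different even if they reach the same places. Your comparison is lopsided, because the low-level member of a pair is viewed with its high-level partner still present. That can make one of its compartments undetectable, even with longer exposures. The cause is unknown, and there's too little evidence to say how often it happens.

Your second fusion's cells still make the first chaperone, untagged. You might see only plastids, and wrongly draw a figure about divergent targeting.

Before drafting, image the weak chaperone's native-promoter fusion in a verified knockout of the abundant one, alongside wild type and at identical settings. Add a strong-promoter version in wild type, and keep the abundant fusion as your mitochondrial positive control. Signal in both new conditions would support shared targeting, whereas overexpression alone could reflect mistargeting. Label each panel with genotype and promoter.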